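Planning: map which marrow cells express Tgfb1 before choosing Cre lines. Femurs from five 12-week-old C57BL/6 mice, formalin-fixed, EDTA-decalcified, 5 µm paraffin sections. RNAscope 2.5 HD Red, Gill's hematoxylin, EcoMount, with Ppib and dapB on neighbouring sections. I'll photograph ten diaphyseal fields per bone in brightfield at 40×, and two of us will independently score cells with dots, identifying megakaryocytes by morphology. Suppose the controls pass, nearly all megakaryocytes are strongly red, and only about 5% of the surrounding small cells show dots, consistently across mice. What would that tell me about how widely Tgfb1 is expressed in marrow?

My temptation would be to call expression largely megakaryocytic and pick Pf4-Cre. Yet those small cells are mostly granulocytes, erythroid precursors, lymphocytes and monocytes, and leukocytes commonly make TGF-β1. Finding 95% of them blank should make me ask how easily I could have seen a positive.

RNA loss during fixation and decalcification is one possibility, but EDTA is comparatively gentle and passing Ppib argues against wholesale damage. Nonspecific red in megakaryocytes is unlikely with clean dapB, and their size and nuclei make them hard to misidentify. I'd believe that part of the result.

Geometry is more troublesome. A megakaryocyte profile has many times the area of a small cell, so it would hold many more dots even at the same transcript concentration. A 5 µm slice through a modestly expressing lymphocyte might contain just one or two. Those would sit over or beside a dense nucleus stained with Gill's hematoxylin, where a tiny red dot is easily lost in brightfield, while megakaryocytes display theirs against broad, pale cytoplasm. Ppib is abundant enough to pass despite some hidden dots. Two scorers and five mice wouldn't help, because everyone would miss the same signal in every bone.

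I can test the visibility problem without staining anything new. The Fast Red deposit fluoresces in a rhodamine or Texas Red channel, where small dots usually stand out much better against counterstained nuclei. If many apparently blank cells show puncta there, above the dapB level, my 5% was a detection threshold. If they stay blank, restricted expression becomes more believable, though thin sections will still miss some transcripts.

So I'd read the result as showing that megakaryocytes carry a lot of Tgfb1 RNA per cell, with 5% only a lower bound for the rest. I think a substantial undercount is more likely than not. Before choosing Cre lines, I'll rescore the same slides by fluorescence, with dapB at matched exposure to account for marrow autofluorescence.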